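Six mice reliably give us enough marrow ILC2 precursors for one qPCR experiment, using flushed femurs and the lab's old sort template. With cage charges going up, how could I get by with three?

Take more bones from each mouse. Adding the tibias, pelvis and humeri to the femurs should at least double your marrow, so that change alone ought to get you to three mice. Clean the bones, crush them gently in cold PBS with 2% serum and 2 mM EDTA, rinse until the fragments are pale, and filter at 70 µm. The spine adds plenty more if needed, at the cost of extra debris. For a cleaner preparation, cut the long bones at one end and spin the marrow out through a pierced 0.5 ml tube nested in a 1.5 ml tube, at about 10,000 g for 15 seconds.

Then reduce losses at the sort. If you don't already, deplete lineage-positive cells magnetically, which shortens the run and cuts the number of precursors discarded in conflicts. Keep the template's population definition so your results remain comparable, but backgate to check that the old scatter gates aren't clipping cells, and check CD127 and α4β7, if used, against fluorescence-minus-one controls. Avoid widening gates just for yield, since contaminants can distort qPCR.

If your target is the late committed precursor that still lacks ST2, an α4β7 gate loses cells, because α4β7 falls as IL17RB appears. Gate cells negative for lineage, Flt3, ST2 and PD-1 and positive for CD127, IL18Rα and IL17RB, and see how many the template excludes. Switching changes the population, so you would need a new qPCR baseline.

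You may also need fewer cells than you think. Sort straight into lysis buffer to avoid losing an invisible pellet, keeping the sorted volume within the kit's limit, and use a micro-scale RNA kit with an elution of about 14 µl. Around 1,000 to 2,000 cells is usually enough for a handful of reasonably expressed genes such as Gata3 and Id2. For scarce transcripts or a long gene list, add 10 to 14 cycles of targeted preamplification, after checking that it preserves relative expression.

On the first three-mouse run, process the femurs separately from the other bones and compare yield and a few normalised Ct values. If expression agrees, pool the bones from then on. A pool still counts as one biological replicate, so keep the same number of independent experiments. It's also worth asking colleagues for spare bones from untreated mice of matching strain, age and sex.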